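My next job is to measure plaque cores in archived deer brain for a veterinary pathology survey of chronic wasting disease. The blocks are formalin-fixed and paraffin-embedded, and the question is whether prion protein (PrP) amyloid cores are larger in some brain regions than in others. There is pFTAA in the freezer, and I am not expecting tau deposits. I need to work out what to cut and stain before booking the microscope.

A quick table of pFTAA-positive areas could report the material around cores as the cores themselves. That is what happens in fixed human cerebellum with F198S Gerstmann–Sträussler–Scheinker disease: pFTAA and HS-84 light rims, while the cores, visible with thioflavin S, stay dark. Amyloid-β (Aβ) is thought to supply that rim signal, so having no tau to worry about would not prove that I was seeing PrP.

I cannot assume the same failure in deer, especially as both dyes work on human A117V neocortical plaques. I need a small comparison in each region I intend to measure.

First, I will cut consecutive 8 µm sections for pFTAA, thioflavin S and PrP immunostaining. The antibody must recognise the mid-region of deer PrP, so I will check species reactivity and use its validated retrieval procedure.

Second, I will add tissue known to stain with pFTAA, to tell a bad staining run from a real miss. An unstained deer section will give me the background.

Third, I will match plaques across the sections and keep those cut through the middle, with a thioflavin S core confirmed by the antibody.

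Fourth, I will give each plaque two pFTAA scores, one for its core and one for any rim. Everything depends on this, because a bright ring must not earn a dark centre a pass.

Fifth, I will decide. Confirmed cores brighter than background mean that pFTAA stays. Dark cores alongside a working positive control mean that I use thioflavin S, although the comparison will not explain the darkness. A failed control or a lack of confirmed cores means another run with fresh reagents or other sections.

If I switch, I will immunostain a neighbour for Aβ to help exclude any rims, since thioflavin S binds that too. PrP-immunostained area includes diffuse material, so it will serve only for confirmation. I will book the comparison first, then measure every region with one dye that lights its confirmed cores.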